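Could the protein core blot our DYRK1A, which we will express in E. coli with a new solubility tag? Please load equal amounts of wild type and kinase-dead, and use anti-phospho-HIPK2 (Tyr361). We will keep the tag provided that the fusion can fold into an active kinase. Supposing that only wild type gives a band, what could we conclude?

Your control removes all self-phosphorylation at once, so it cannot show which site produces a signal. That misleads people when their conclusion names a residue. This antibody, for instance, also detects DYRK1A-Y321F, probably through other autophosphorylated tyrosines, so its band cannot be assigned to Tyr321.

Your decision, however, rests only on whether active kinase forms. Off-site binding may well contribute, but a phosphate that depends on DYRK1A's own catalysis answers that question wherever it sits. The result you describe would indicate tyrosine autophosphorylation, and hence that at least some of the fusion folded into an active form. Send the two samples, and we will run them as requested.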